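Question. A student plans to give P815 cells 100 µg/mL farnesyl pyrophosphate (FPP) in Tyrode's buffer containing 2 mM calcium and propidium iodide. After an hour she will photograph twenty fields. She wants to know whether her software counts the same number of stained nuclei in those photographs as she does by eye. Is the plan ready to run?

Model answer. The agent enters a solution containing something that can precipitate it, which may lower the dose delivered. FPP needs calcium to kill, yet can come out of solution in calcium buffers. This is probably why less is needed when cells receive it in saline ten minutes before calcium.

Such a loss misleads when the conclusion depends on how much death a given dose produces. Here, however, two counting methods are applied to identical photographs. If fewer cells die, both have fewer nuclei to find, and her dose is comfortably above the 30–60 µg/mL needed for detectable death in this buffer. She should run the plan as written.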